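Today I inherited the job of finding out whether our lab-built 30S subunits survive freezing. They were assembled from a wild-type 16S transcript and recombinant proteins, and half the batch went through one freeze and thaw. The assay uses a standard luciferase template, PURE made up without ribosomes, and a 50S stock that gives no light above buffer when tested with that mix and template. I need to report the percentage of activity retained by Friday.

The step that matters most is comparing equal amounts of frozen and unfrozen subunits in a range where light is proportional to subunit input. That ratio answers the question, provided our subunits are responsible for the light.

I would doubt that if native 30S were in the reaction, for example to make a ribosomal protein. They would translate the standard template and could hide a loss. I'd then need an orthogonal Shine–Dalgarno reporter that they ignored, even if our subunits read other messages. Published pairs behave differently between labs, leaking anywhere from undetectably to about a tenth of normal output, so I'd check one with our native ribosomes first. If it leaked, I could complement both the standard strong site and the anti-Shine–Dalgarno, and check again.

Our mix is made without ribosomes, though, and adding the 50S stock produces no light. Nothing translates until I add the subunits under test. The standard template is right, and my plan is the ordinary one.

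1. I'll mix each sample gently and take equal volumes, since both halves came from one batch.
2. I'll run a short dilution series of the unfrozen half and choose an input in the proportional range.
3. I'll set up both samples in triplicate from one master mix, along with the routine blank lacking small subunits.
4. I'll incubate them together at 37 °C and measure luminescence at a time when product is still accumulating steadily.
5. I'll calculate retained activity as 100 × (frozen − blank)/(unfrozen − blank).

On Friday I'll give that percentage with its spread, and note that it describes one batch after one thaw.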